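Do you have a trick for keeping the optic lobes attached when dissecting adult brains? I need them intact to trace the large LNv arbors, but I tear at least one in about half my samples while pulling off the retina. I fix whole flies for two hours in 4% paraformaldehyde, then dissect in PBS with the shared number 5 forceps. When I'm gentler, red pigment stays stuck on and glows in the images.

Peel the eye away from the lobe in pieces, holding only cuticle, so the pull never passes through the junction with the central brain. Remove the proboscis, grip the rim of the hole with both forceps, and open the capsule toward each eye. Then slide one tip just under the eye's edge and ease it outward while the remaining capsule supports the brain. The large LNv arbors lie on the medulla surface, so you can let the lamina go with the retina, which usually takes the pigment too. Just avoid scraping the medulla.

If they still tear, I'd try these in order:

- Get your own forceps. Shared tips are often bent, making you grab more than you intend. Check that they meet under the scope, and hone them or buy a pair of number 55s.
- Change the fixation. Two hours in the intact head can leave the retina firmly stuck on. Dissect unfixed in cold PBS, then fix for 20 to 30 minutes at room temperature, getting each brain into fixative within about 20 minutes. For tight circadian time points, keep fixing whole flies, but try one hour with 0.1% Triton for wetting, then postfix the brains for 20 minutes.
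- Steady the preparation. Pin the fly through the thorax on a Sylgard dish and rest your wrists on the bench. Transfer brains with a cut pipette tip rinsed in PBS with Triton so they don't stick.

Leave small red flecks alone, as they often fade over several washes in PBS with 0.3% Triton and the antibody incubations. Do remove the air sacs, which make brains float. If the remaining pigment still glows, detect PDF or your membrane marker with an Alexa 647 secondary, where eye autofluorescence is much weaker. Mount with spacers to keep the arbors from flattening.

Ten spare flies per fixation method, dissected with good forceps, should tell you in an afternoon which suits you.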